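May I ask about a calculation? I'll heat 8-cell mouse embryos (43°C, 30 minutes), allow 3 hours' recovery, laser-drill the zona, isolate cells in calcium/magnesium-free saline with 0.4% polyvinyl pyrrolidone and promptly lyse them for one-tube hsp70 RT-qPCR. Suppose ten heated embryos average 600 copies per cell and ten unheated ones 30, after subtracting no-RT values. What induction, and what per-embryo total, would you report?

I'll follow one blastomere through this. It spends half an hour at 43°C, activates its heat shock response, and has three hours to accumulate hsp70 RNA. Then it experiences brief laser pulses nearby, some minutes without calcium and magnesium, separation from its neighbours, and lysis.

Could that last stretch create or erase the signal? The laser's heating lasts milliseconds and is concentrated at the zona, so a properly aimed shot is a very small stress compared with the heat treatment. Separation loosens cell contacts without normally breaching the membrane, and prompt lysis leaves little time for transcription or decay. A ruptured cell could lose RNA, but that is usually visible, and I would use only intact cells. The unheated cells also get the same handling and contain just 30 copies, which caps any handling-induced contribution in them. Even if ten copies in each group came from handling, the true ratio would be about 30 instead of 20, and the heated total would change by under 2%. With prompt lysis I have no reason to expect even that much.

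I also wonder whether the cell still belongs to an eight-cell embryo when collected. Some blastomeres could divide during recovery, particularly in the unheated group, and that would affect the multiplier. Three hours is short against a cycle of roughly ten to twelve hours, though, and the cell number is evident during isolation, so I would use eight unless the count showed otherwise. The no-RT subtraction has already accounted for genomic copies.

I would report a 20-fold induction, from 600 divided by 30, measured after three hours of recovery. The estimated total is 4,800 hsp70 RNA copies per heated eight-cell embryo, against 240 per unheated embryo, a net increase of about 4,560.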